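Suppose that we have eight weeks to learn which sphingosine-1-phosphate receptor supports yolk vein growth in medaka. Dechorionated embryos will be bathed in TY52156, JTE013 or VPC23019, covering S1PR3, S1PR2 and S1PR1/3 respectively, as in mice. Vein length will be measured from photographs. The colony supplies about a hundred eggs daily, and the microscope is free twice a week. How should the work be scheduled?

Each treatment stands for a receptor only on the strength of its behaviour in a distant species. Such assignments can shift between animals, probably through differences in protein structure or drug uptake. If they shift in medaka, eight weeks of replication could credit the wrong receptor, or dismiss one that was never blocked.

Zebrafish embryos give grounds for suspicion. Judged by rescue of receptor overexpression, TY52156 at 100 µM is selective for S1pr1, VPC23019 at 50 µM appears to block four subtypes, and JTE013 at 50 µM fails against S1pr2. Those assignments cannot be carried over to medaka either.

The first block of the schedule, perhaps three weeks, therefore goes to matching drugs with receptors. Establish which subtypes the veins express. Inject each medaka receptor's mRNA separately into one-cell embryos, adjusting the amount until a scorable defect appears reliably. Cross every receptor with every drug and with vehicle, including supposedly inactive pairings, and compare the fractions affected. Book the vein replicates only for a drug and dose that rescue a single receptor's defect, and reserve the last fortnight for confirmation by transient CRISPR knockout.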